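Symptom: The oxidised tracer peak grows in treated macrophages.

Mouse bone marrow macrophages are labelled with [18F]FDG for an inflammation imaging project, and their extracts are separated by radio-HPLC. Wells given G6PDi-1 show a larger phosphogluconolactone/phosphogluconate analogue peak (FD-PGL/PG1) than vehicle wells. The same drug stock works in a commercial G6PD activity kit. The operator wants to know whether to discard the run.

Action: Keep the run. The kit uses glucose-6-phosphate, so it cannot tell you which way FDG metabolism will move. G6PDi-1 and DHEA can raise both uptake and this peak, even where depleting G6PD lowers the peak and depleting H6PD hardly affects it.

Repeat the lysate assay on FDG-6-phosphate, with and without drug. Then silence G6PD and H6PD individually, confirm by immunoblot, and label the intact cells. Credit an enzyme only if its loss shrinks the peak. Findings vary between laboratories, so verify this cancer-cell behaviour in your macrophages.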